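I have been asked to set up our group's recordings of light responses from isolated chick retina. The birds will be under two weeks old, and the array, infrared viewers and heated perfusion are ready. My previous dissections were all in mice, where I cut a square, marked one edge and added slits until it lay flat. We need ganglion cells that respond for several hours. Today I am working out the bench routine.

If I rushed in with my old routine, I could get a silent piece and blame the electrodes. In chick retina, corners tend to launch spreading depression, a depolarising wave that advances a few millimetres a minute. One bad spot can thus spoil everything, and extra magnesium is no guarantee. My priorities are a smooth, round edge and tissue that has never been folded.

I will work under infrared in oxygenated Ringer with high magnesium. Using as few cuts as I can, I will open the eye, halve it along the dorsoventral axis and clear the vitreous. Next I need a full-thickness slab, roughly 4 mm square, from the central dorsal region. I must miss the pecten, optic disc and area centralis, where axon bundles and a thick inner limiting membrane hinder recording.

The slab goes onto filter paper with the ganglion cells underneath. While I rest the paper briefly on absorbent tissue, I must watch where it folds. Then I will peel off the sclera, choroid and pigment epithelium, submerge the paper and release the retina.

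Now comes the decisive cut. I want 2–3 mm of never-folded retina, or less if that is all there is, with every corner rounded before it moves. A drawing will replace my notch, and I will cut no slits. A biopsy punch is tempting, but it is untested here and might crush the rim.

I will carry the piece on a spoon, steadying its edge with forceps, and smoothly trim that damaged edge in the chamber. After brushing it into place, ganglion side down, I will wick it and add Ringer on top the moment air reaches it. It gets about 30 minutes to attach, with normal-magnesium perfusion at 37 °C.

Rounding is supported by bench experience rather than controlled comparison, so I will check flash stability across the piece. If a milky front appears, I will look for a corner, crease or grip mark at its source and fix that next time.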